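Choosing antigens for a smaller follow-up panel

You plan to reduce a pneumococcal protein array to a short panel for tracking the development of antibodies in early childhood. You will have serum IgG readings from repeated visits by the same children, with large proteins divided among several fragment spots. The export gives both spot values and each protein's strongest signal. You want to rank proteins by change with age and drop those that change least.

What can go wrong: A protein may be dropped even though parts of it track age well. If its strongest fragment stays high throughout, the exported score conceals changes in the others. ZmpB behaves this way in heavily colonised children under two, whose binding to the conserved N-terminal region stays high while responses to the other fragments mature. Fragments of other pneumococcal antigens generally move together.

What won't settle it: Confirming that the same spot is strongest at every visit offers no protection, since a flat fragment can win every time. Ranking by the mean may also lose the protein. If one of five fragments rises by d in log signal, the mean gains only d/5.

What to do before cutting the list:

1. Return to the spot values and obtain normalised log signals for each fragment.
2. If there are many proteins, set an order for inspection. Within each child, calculate the Pearson correlation across visits for every pair of a protein's fragments. Average over pairs and children to give one value per protein.
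3. Start with bright proteins whose fragments correlate no better than those of proteins near background. This is a guide to where to look, and it has not been validated as a cut-off.
4. Plot each fragment against age before rejecting a fragmented protein as unchanging. This step matters most, because the plots determine what you should rank.
5. If the fragments run in parallel, keep the exported score. If just one responds, rank that fragment.
6. If the brightest is flat and others change, enter the dominant region and the other fragments separately in the ranking.

How to decide: Keep the steady region in your report, since it is the strongest response to that protein. Award places on the age-tracking panel to the changing fragments according to their own trends, even when their protein's overall score is flat.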